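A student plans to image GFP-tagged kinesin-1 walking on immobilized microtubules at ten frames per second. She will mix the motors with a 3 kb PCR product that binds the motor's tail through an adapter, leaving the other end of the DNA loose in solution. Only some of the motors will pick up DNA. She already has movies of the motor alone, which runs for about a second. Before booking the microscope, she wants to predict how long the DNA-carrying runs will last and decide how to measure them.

**Question 1. What duration should she predict?**

She should plan on about 1.5 seconds. Drag on the DNA is far below a piconewton, which makes it tempting to predict no change. However, a visible run ends only when the motor escapes the microtubule. The DNA diffuses roughly ten times more slowly than a bare motor, so a detached motor lingers and has longer to rebind. Diffusing a distance x takes about x²/(2D), where D is the diffusion coefficient. For tens of nanometers, that is under a millisecond, so the camera would join consecutive runs into one.

An increase of roughly 35-50% is a planning value. The evidence is thin, rebinding is inferred, and the size may vary with motor, cargo, and salt.

**Question 2. How should she collect and analyze the runs?**

Most importantly, she should label the DNA in a second color and score colocalized runs separately. Pooling would bury the effect among cargo-free motors, which should instead be her internal control. Movie length, illumination, and microtubule length must capture the longest runs even if the mean doubles.

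She should fit both groups with the same minimum duration, then resample the runs and refit repeatedly to bootstrap the ratio of means. She can interpret it with τ_cargo = τ_bare/(1 − p), where p is the probability that cargo turns an escape into an unseen rebinding. A ratio of 1.5 implies p = 1/3, assuming brief gaps and an unchanged intrinsic detachment rate.

**Question 3. How can she test this interpretation, and where does it stop applying?**

She should confirm that velocity is unchanged and that DNA alone does not stick to microtubules. Shorter DNA or higher salt should shrink the ratio if rebinding is responsible. A good single-exponential fit cannot exclude rebinding, because merged runs remain exponential.

The factor does not apply to anchored DNA under tension, where recoil reveals detachments as backward slips unless they are too small to resolve. If her result becomes a zero-load reference, she should report the bare-motor duration beside it.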